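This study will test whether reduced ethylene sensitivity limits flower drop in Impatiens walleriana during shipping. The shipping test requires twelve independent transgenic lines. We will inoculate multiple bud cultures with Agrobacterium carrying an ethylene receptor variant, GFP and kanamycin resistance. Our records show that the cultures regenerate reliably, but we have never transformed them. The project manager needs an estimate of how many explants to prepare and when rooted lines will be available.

Both estimates depend chiefly on allowing enough time for gene transfer. A routine two- or three-day co-culture yields few or no expressing clusters in this tissue, so a budget based on it would demand huge numbers of explants or suggest abandoning the project. We will schedule six days on nearly dry paper. The low moisture suppresses overgrowth for up to ten days and must accompany the longer exposure.

1. Prepare the tissue. Take 5 mm clusters from monthly subcultured stocks aged two to seven months. Submerge them for 30 minutes at room temperature in bacteria at OD600 0.5, using half-strength MS, 30 g/L sucrose and 200 µM acetosyringone at pH 5.4. Remove the suspension by pipette.
2. Co-cultivate. Each agar-free 100 mm dish receives filter paper, about 40 µL of inoculation medium and ten clusters. Hold it at 24°C without light and monitor drying.
3. Verify the duration before scaling up, because it rests on sparse evidence. In two runs, allocate forty clusters on four plates to each of three, five, six, seven and nine days. Record fluorescence, browning and overgrowth at one fixed time after inoculation. Production will use the briefest treatment with nearly the highest expression and sound regeneration.
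4. Recover plants. Transfer directly to bud multiplication medium containing 50 mg/L kanamycin and 250 mg/L carbenicillin, elongate under that selection, and use 35 mg/L kanamycin for rooting.
5. Estimate the yield. Let y be the number of starting clusters that give a rooted, uniformly fluorescent plant with confirmed integration, divided by the number inoculated. Each cluster counts only once. Around a third of clusters may fluoresce, but substituting that fraction for y would leave us short of lines.
6. Size the production run. Twelve lines require 12/y clusters on average. We will use the lower confidence limit of y to provide a margin.

The calendar for each round will allow about a week for co-culture and five to eight weeks for shoots, followed by elongation, rooting and confirmation.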